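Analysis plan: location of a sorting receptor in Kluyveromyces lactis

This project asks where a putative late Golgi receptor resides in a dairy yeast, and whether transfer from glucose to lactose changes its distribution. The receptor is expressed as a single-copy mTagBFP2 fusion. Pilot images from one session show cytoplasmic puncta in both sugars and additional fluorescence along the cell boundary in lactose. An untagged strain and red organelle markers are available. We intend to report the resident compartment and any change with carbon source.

Rationale. The boundary signal will be treated as a suspected artifact until a second tag reproduces it. In Saccharomyces cerevisiae, many mTagBFP2 fusions show spurious plasma membrane fluorescence intermittently, which can make a single comparison misleading. The evidence is qualitative, comes from one laboratory and does not cover K. lactis, so we will test the possibility directly. Untagged cells, membrane colocalization, normal growth and tagging the opposite end cannot exclude it.

Strains. We will exchange mTagBFP2 for GFP while holding promoter, linker, terminus and copy number constant. An unrelated mTagBFP2 fusion will be included, although a lack of rings in that strain will not clear ours.

Primary measurement. Both receptor fusions will be imaged side by side in both sugars on at least three separate days. The fraction of cells with rings will be reported by strain, sugar and day, since pooling would hide inconsistency.

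Decision rule. We will conclude that lactose relocates the receptor only if the GFP fusion also responds reproducibly. Rings restricted to mTagBFP2 will be classed as a probable tag artifact. Interim reports will mention the rings with this caveat and offer no trafficking interpretation.

Resident compartment. Puncta will be assessed independently against markers of the late Golgi and of other punctate organelles, in about 30 cells in each of three replicates. Two puncta will count as colocalized if they occupy the same z-section and overlap by more than half their area. For each channel, we will divide colocalized puncta by total puncta, relying on the channel with fewer puncta when brightness differs. We will aim for more than 44% with the expected compartment and less than about 5% with others, grouping late Golgi with early endosomes. These criteria come from S. cerevisiae and will be provisional here.

Limitation. GFP can also disturb localization, so patterns shared by both tags will carry the most weight.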